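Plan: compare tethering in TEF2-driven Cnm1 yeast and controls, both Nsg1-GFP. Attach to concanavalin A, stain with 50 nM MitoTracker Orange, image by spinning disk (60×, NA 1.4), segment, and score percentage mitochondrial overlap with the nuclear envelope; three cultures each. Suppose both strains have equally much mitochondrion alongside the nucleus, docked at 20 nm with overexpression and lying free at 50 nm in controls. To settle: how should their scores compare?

The obvious expectation is that docked mitochondria give the Cnm1 strain a higher overlap score. However, this objective resolves roughly 200–250 nm laterally and 500 nm or worse axially. Gaps of 20 and 50 nm both lie well inside that blur, so both will appear as overlap. The 30 nm shift is less than a typical pixel, and any slight effect would probably be lost in segmentation and cell-to-cell variation. The score mainly measures how much mitochondrion lies beside the nucleus, which is equal here. Distinguishing docking would take electron microscopy, ideally tomography. The two strains should score about the same, despite a real difference in tethering.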